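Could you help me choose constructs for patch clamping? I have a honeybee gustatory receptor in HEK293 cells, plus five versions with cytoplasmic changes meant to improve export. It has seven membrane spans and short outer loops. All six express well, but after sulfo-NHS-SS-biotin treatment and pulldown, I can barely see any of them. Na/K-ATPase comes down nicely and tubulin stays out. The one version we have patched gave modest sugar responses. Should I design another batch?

Hold off on cloning. Your bands reflect both how much receptor is outside and how readily it takes up the label. Short loops may offer no usable lysines, and Na/K-ATPase and tubulin cannot tell you that. Your sugar responses suggest that some receptor arrives.

The most important job is to find out whether these particular constructs can be labeled. In their predicted structures, cross off external lysines that are buried, salt-bridged or lying near the bilayer. This is only a guide, so also compare a version known to reach the surface with an ER-retained one. Keep the pulldown if exposed lysines remain, your changes spare them, and those controls separate clearly. Results from another insect's receptor won't do: with the same lipid tag, human TMC1 labels well while mouse TMC1 is largely missed.

Otherwise, proceed like this:

1. Attach mCherry to each receptor's C terminus and check that your responsive version still works. Antibody staining after permeabilization is an alternative if validated on the controls.
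2. Cotransfect EGFP-CAAX to outline the plasma membrane. Include surface-targeted and ER-retained parents every time.
3. Code the dishes, select cells blind, and collect confocal sections with sharp edges. Keep acquisition and threshold rules unchanged.
4. For each cell, sum EGFP intensity in pixels where both colors pass threshold, then divide by all EGFP intensity above threshold. This is the thresholded Manders coefficient.
5. Rank constructs by their means over independent transfections. Let the controls' scatter set your sample size, and call differences within replicate variation ties.
6. Isolate plasma membranes from the best candidates and blot them, normalizing to Na/K-ATPase. Run the retained parent and probe calnexin, because contaminating ER contributes signal.

Patch whichever versions both tests support, however faint their pulldowns. Close rankings are unvalidated, overlap alone doesn't establish insertion, and the most abundant receptor need not give the largest current.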